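Dear student,

A froghopper's jumping spring contains a rubbery protein, resilin, that glows blue under ultraviolet light. It is tempting to map it by counting everything blue in a confocal image. Unfortunately, ordinary cuticle also glows blue, so the map tends to show too much resilin. Whenever two materials share a detection window, measuring one takes in some of the other.

I thought of this over your plan.

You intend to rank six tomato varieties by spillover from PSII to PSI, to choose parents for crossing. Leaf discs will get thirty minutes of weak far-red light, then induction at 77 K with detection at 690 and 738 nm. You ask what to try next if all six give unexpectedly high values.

Your resilin is PSI, and your cuticle is PSII, which emits directly into the same window. Because its fluorescence is much more variable, a little of it looks like substantial transfer. A 15% share makes true spillover of 0.27 appear as 0.38, and unequal shares could make you choose the wrong parents.

The insect microscopist can stain resilin another colour. You can only move your window, and here you need a fact that no analogy supplies: PSII's emission stretches smoothly onward after PSI's has dropped away. Moving redward helps until about 750 nm, and then hurts.

Before ranking anything, measure R = Fv/Fm on fresh, matched discs at 690 nm and every 10 nm between 730 and 780. Record the Fm spectrum too, and put your PSI channel at the lowest R. For each variety, fit R = γR690 + (1 − γ)RI, with PSII's share γ = (a + bλ)/Fm, solving for a, b and pure PSI's ratio, RI. Then rank them by corrected spillover, (R/R690 − γ)/(1 − γ).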